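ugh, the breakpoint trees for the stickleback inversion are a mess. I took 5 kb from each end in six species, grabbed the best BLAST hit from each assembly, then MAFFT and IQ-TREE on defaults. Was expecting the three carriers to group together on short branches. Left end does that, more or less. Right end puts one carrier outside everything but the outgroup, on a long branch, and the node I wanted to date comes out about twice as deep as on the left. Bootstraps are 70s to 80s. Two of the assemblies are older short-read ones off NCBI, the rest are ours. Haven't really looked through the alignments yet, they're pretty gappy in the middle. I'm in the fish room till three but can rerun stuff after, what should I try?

My bet is that the odd carrier's right-end hit is a paralog, since breakpoints often contain duplicates. After three, try these in order:

1. Rerun BLAST keeping all hits, and choose copies by their unique flanking genes. If the odd carrier is a short-read assembly, check for Ns or doubled read depth, which suggests collapsed copies.
2. Look at the alignments and dot plot each window against a noncarrier. Windows crossing a breakpoint join different sequences in the two arrangements, so split them at the junction.
3. Mask repeats, realign with MAFFT using --localpair --maxiterate 1000 --adjustdirection, trim with trimAl -automated1, and rerun IQ-TREE with -B 1000.

If it's still messy, use your four assemblies and single-copy sequence just inside each breakpoint. Hold off dating until the ends roughly agree.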